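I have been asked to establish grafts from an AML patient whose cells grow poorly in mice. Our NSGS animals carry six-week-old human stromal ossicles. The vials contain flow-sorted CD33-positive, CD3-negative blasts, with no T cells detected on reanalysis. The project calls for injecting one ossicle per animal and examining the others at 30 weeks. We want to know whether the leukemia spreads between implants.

Is there any reason to change the route? Local injection causes trouble when unsorted leukocytes are given with only a brief anti-CD3 antibody treatment, usually OKT3. T cells can survive in the implant and produce graft-versus-host disease before a weak leukemia establishes. With that preparation, I would choose intravenous delivery.

These vials, however, hold purified blasts. The T cells have already been physically removed, so nothing depends on clearing them inside the mouse. Our question also needs a known starting site. I will inject the ossicle as planned.

I will record which implant receives the cells, follow weight and clinical signs, and collect blood monthly. At 30 weeks, or an earlier humane endpoint, I will analyze each ossicle and the mouse marrow separately, since a small graft may never appear in blood. Sorted blasts will be tested for the patient's mutations.

Experience with these routes is limited and varies between laboratories. Keeping CD3 in the routine panel will let me check that our preparation behaves as expected.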